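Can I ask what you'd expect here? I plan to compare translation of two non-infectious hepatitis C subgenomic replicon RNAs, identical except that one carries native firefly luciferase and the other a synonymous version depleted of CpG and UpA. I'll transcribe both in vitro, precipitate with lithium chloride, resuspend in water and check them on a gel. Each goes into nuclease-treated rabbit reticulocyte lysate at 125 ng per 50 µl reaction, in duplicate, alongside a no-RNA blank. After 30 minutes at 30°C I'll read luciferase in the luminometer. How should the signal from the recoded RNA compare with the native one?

I start with what the two RNAs share: the same IRES, the same length and the same luciferase protein. Equal masses therefore mean equal molar amounts, and light output should track translation. The main cellular penalties on CpG and UpA, such as ZAP-directed decay and RNase L activity, should contribute little during 30 minutes in reticulocyte lysate.

Could saturation hide a difference? For a replicon of roughly 9 kb, 125 ng in 50 µl is about 1 nM, or 2.5 µg/ml. I would expect saturation to need something like ten times more or higher, so compression is unlikely here.

I also wonder about the codons, since removing these dinucleotides changes tRNA demand and RNA folding. Slower elongation could matter in a short incubation, but treated lysate is normally supplemented with tRNA, and initiation is probably limiting. With the IRES unchanged, I would expect only a modest effect.

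Then there are the separate RNA preparations, whose errors won't cancel between duplicates. Residual lithium chloride or differing integrity could affect one more than the other. However, a washed pellet diluted to this RNA concentration contributes very little salt, and the gel should reveal degradation large enough to halve the signal.

So I expect similar signals from the two RNAs, both well above the blank, with a recoded-to-native ratio near 1 and roughly within twofold. That would indicate that recoding has little effect on translation in this lysate, while leaving room for an advantage in stability or replication inside cells.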